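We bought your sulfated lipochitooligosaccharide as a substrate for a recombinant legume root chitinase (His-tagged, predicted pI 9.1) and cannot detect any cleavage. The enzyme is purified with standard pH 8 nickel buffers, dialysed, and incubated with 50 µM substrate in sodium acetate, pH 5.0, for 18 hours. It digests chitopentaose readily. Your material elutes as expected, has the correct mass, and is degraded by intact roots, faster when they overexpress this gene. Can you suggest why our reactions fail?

Most likely your purification and assay conditions are hiding the activity, which can happen even when chitopentaose is cleaved. Either pH 5 or instability near the pI could be responsible, so address both.

Purify cold at pH 7.5. Immediately mix the eluate with an equal volume of glycerol and bring to pH 7.0 with 500 mM sodium acetate, pH 4.0. Skip dialysis and dilute fresh enzyme to 0.25 µg/mL with your substrate in 25 mM potassium phosphate, pH 7.0, 0.5% DMSO and 10 µg/mL BSA. Incubate for 12 hours at 37 °C alongside an empty-vector preparation.

If nothing is cleaved, measure substrate recovery without enzyme. Then add chitopentaose to a complete reaction: if it is no longer cleaved, suspect inhibition or precipitation by anionic substrate aggregates. Try more enzyme, or 1 to 5 µM substrate with 150 mM NaCl, at pH 5 to 7.

Failing that, roots may supply a partner, processing or another hydrolase. Assay wild-type exudate with and without your enzyme, and test roots overexpressing a catalytically inactive mutant.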